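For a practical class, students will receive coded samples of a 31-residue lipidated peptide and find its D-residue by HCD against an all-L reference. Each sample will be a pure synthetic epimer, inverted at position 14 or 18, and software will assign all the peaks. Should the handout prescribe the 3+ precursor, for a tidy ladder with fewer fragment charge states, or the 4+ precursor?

Beginners often struggle to assign crowded spectra, but your software removes that difficulty.

Notice instead that tidiness is judged from a single spectrum, whereas the exercise depends on a difference between two. The most readable version of a measurement can lack the very variation that one hopes to read.

With this kind of peptide, the 3+ ladder can look excellent and leave the inverted position invisible. The 4+ ion does reveal central sites, an empirical finding that remains unexplained. Students using 3+ could do everything correctly and end up assigning noise.

Prescribe 4+ at 20% normalised collision energy, with about twenty spectra each of sample and reference. Have them divide by total matched fragment intensity, subtract the reference, and plot the doubly charged y ions along the sequence. The largest significant rise should come one or two bonds C-terminal to the D-residue, near y17 or y16 for position 14, and y13 or y12 for position 18. Rehearse both on your instrument, and accept a window of about three residues as correct.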